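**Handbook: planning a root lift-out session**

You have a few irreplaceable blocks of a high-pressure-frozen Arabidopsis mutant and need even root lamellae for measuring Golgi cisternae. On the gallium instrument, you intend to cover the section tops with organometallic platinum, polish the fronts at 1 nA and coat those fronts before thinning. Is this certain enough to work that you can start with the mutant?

1. **Start with spare roots.** This sequence gives continuous platinum and minimal curtaining (milling streaks) where gentle, bare-top polishing falls short, but labs report differing results.
2. **Keep all three operations.** The benefit belongs to the combination, and the cap's own contribution is unsettled.
3. **Polish half the sections at 1 nA before capping, and half afterwards.** Coating and thinning them alike lets you isolate the order.
4. **Score gaps and streaks blind by cryo-TEM.** This limits bias. Commit the mutant once a preparation gives smooth lamellae, using either order if both do.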